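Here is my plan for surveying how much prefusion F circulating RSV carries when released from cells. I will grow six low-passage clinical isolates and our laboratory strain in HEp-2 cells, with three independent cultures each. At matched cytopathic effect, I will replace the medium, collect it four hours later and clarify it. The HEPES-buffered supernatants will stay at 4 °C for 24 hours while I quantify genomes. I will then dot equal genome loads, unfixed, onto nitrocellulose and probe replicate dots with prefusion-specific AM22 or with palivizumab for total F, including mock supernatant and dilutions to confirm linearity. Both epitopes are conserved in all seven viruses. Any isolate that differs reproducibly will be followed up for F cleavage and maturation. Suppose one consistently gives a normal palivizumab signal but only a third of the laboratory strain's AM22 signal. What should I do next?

A normal palivizumab signal at equal genome loads makes underloading or poor F incorporation unlikely. Your dilutions guard against saturation hiding a difference in total F, the mock covers background, and the conserved epitope argues against AM22 simply recognizing this isolate badly. With three cultures agreeing, I would believe that less of its F is prefusion on the membrane.

But was that true when the virus left the cells? By the time you dot it, each particle has spent up to four hours in warm medium and another 24 in the refrigerator. Prefusion F is metastable, and its refolding is irreversible. A molecule that flips during that wait loses AM22 binding but still binds palivizumab, which is exactly your pattern. HEPES limits pH drift, and cold slows many reactions, but neither guarantees that F from an uncharacterized isolate holds its shape for a day.

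Treating all seven viruses alike only protects the comparison if they lose prefusion F at similar rates, and substitutions well outside either epitope can change its stability. This isolate could emerge with just as much as the laboratory strain, then retain only a third as much overnight. That would repeat in every culture, because every harvest waits equally long. It would be a real difference between the viruses, but you could spend months seeking its cause in cleavage and maturation when the loss happened in the tube.

I cannot tell from these dots which explanation is right, and separating them takes only one small experiment. Grow the isolate and the laboratory strain again in triplicate, dot and probe each supernatant immediately after clarification, and repeat from the same tubes after 24 hours at 4 °C. Load a dilution series by volume and normalize to genomes afterward, so quantification delays nothing.

If the gap appears or widens with storage, pursue F stability and rerun the survey on fresh material. If it is already threefold at harvest, the cleavage and maturation work becomes worth starting.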